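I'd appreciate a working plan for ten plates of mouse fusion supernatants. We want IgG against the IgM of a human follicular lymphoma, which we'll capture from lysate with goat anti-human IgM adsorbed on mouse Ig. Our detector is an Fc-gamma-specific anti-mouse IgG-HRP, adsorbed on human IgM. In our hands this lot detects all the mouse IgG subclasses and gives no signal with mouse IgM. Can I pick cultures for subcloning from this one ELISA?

Yes. False hits from IgM-secreting clones arise in this kind of sandwich when the detector sees mouse IgM, as a general anti-mouse Ig does. Yours is verified to ignore it, and you want IgG. Any mouse IgM left in a well will go unseen, however it got there, so you need no second detector.

1. Coat the plates overnight in the cold with capture antibody at your established concentration. Wash and block.
2. Add clarified lymphoma lysate at its working dilution, incubate for an hour or two, and wash.
3. Add the supernatants for about an hour, preserving the culture plate layout so that hits are easy to trace. On each plate include medium alone and irrelevant mouse IgG at a supernatant-like concentration. Use diluted immune mouse serum or a known mouse IgG against human IgM as the positive control.
4. Wash thoroughly, add your anti-mouse IgG-HRP at its working dilution, and incubate for about an hour.
5. Wash again, develop with TMB, stop with acid and read at 450 nm. Keep development time the same for all plates.
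6. Check that the controls separate clearly, then call hits using a cutoff defined in advance relative to each plate's negatives.
7. Retest the hits with and without lysate, keeping the cultures fed meanwhile. Retain those that need lysate, as this routine step excludes antibodies to the coat or blocker.
8. Test the retained supernatants against unrelated human IgM. This distinguishes antibodies to shared determinants from candidates specific for the tumor's idiotype.
9. Expand the cultures with the specificity you want, and freeze backup vials.

Subclone those cultures by limiting dilution, and use the same ELISA to select the positive subclones.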